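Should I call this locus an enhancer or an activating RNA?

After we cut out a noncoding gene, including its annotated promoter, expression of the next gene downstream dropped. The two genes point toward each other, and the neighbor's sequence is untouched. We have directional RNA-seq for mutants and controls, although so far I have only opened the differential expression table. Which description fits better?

Best answer: Neither is justified yet. Transcription can begin upstream of an annotated promoter. If that start survived while you removed its termination signal, a new RNA may now run antisense through the neighbor and could lower its expression. Your table would hide this.

Plot unique reads by strand across both flanking genes, in mutant and control tissue where the locus is active, scaled to show weak signal. Identify control transcripts that start outside the cut and end inside it, then see how far they travel in mutants. Check both directions, because even a divergent gene on the other side can be invaded.

Test strand-specific counts between genotypes in retained windows on either side of the cut. Look for junction-crossing transcripts by de novo assembly, and confirm them with strand-specific RT-PCR. A drop caused this way should disappear where the surviving promoter is silent.

An extension limits your claim to an effect of this allele. Evidence that such extensions cause the drop is thin, so test that by adding back a terminator. If adequate coverage shows none, both your models remain open, as does a role for transcription itself.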